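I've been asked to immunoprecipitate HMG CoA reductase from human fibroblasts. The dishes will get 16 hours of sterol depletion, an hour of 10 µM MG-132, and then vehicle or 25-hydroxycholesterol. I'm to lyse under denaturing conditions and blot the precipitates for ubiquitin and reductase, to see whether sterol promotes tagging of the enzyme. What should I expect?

Both arms are drugged, so even my control is a treated sample. That gives me pause, since a reagent meant to reveal a process in living cells can shift it unnoticed.

For this to mislead me in the usual way, I'd have to be asking about binding partners. MG-132 appears to weaken UBIAD1's association with reductase even as recovery of reductase and Insig-1 improves, so a missing partner would need retesting without it.

But ubiquitin is attached covalently, and the tagged molecules are exactly what the proteasome destroys. Blocking their destruction is the proper way to see them. I'll keep MG-132 in both arms and expect a high-molecular-weight ubiquitin smear that is stronger with sterol.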